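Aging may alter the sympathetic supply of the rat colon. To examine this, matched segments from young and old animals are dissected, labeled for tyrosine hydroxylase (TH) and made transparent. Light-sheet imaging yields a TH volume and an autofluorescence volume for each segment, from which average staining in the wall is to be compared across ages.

A normal-looking colon may have lost outer muscle and myenteric plexus during handling. Micrographs barely reveal this, so routine outlining could mistake damage for aging. Before measuring, render both channels as 3D surfaces and search all around for exposed submucosa, with ages concealed. Accept only regions where both myenteric and submucosal plexuses are complete, however faint. With TH showing, trace and remove bundles arriving from outside, whose brightness inflates the average. Divide the remaining summed TH intensity by the remaining wall volume. The size of these biases is unknown, so also measure without trimming.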